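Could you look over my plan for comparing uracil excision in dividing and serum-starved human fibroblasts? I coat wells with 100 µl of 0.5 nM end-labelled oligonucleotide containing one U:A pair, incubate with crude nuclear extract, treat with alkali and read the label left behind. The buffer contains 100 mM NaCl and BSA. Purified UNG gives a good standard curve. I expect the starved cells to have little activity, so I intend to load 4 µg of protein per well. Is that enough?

Most people would raise the protein load to get more cleavage, but here that is likely to backfire. Expect weak activity up to roughly 0.5 µg per well and even less above it, probably because other nuclear proteins cover the scarce substrate. Salt and BSA will not reliably prevent this, and purified standards cannot reveal it.

Add 1 µg/ml herring sperm DNA to every sample and standard from your first plate. It gives those proteins something else to bind.

Then run 0.25, 0.5, 1, 2 and 4 µg of each extract. Fit the standards to y = A·exp(−Bx) + C, where y is retained signal and x is activity. Convert samples using x = −ln[(y − C)/A]/B, avoiding the plateau, and compare cultures where activity is proportional to protein. Lesion-free DNA should stay intact, and uracil glycosylase inhibitor should remove most activity if UNG dominates.

The threshold rests on limited evidence. If activity per microgram still declines, add excess purified UNG to extract-treated wells before alkali. Less cleavage than with UNG alone suggests that you need more competitor.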